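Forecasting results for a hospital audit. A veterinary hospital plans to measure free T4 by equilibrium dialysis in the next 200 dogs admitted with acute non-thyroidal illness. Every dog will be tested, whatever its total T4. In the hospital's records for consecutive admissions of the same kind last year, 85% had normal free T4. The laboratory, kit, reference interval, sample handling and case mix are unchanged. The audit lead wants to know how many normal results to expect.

Use the recorded proportion and forecast 0.85 × 200, or about 170 normal results. An overall figure becomes too optimistic when it is applied only to dogs with low total T4. Here every dog is tested, so the records describe the intended population under the same measurement conditions, and no adjustment is needed. Results vary between laboratories, so another hospital should check its own records before borrowing this figure. Proceed with one admission sample per dog, and report the observed proportion with an exact binomial interval.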